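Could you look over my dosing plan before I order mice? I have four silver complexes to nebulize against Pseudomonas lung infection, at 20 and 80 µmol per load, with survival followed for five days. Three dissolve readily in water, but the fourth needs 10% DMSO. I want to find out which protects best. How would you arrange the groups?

Most people would first put all four in 10% DMSO with one sham. However, limited evidence suggests that DMSO can wipe out most of a soluble silver complex's high-dose protection, which no drug-free sham could reveal.

Keep your three soluble complexes in water, and run concurrent infected shams for both vehicles. Add bridging arms giving those three in DMSO at both doses, prioritizing 80 µmol. Subtract the matching sham's survival from each arm's, then compare benefits between vehicles at each dose. If they differ, rank only within a vehicle.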